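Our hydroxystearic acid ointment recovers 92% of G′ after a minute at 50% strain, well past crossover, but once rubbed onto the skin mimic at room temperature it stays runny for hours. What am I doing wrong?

Your measurement is probably fine, but it's much gentler than rubbing. Oscillating at 50% strain can pass crossover by loosening junctions or slipping at the plate, leaving most fibres intact. Rubbing shears a thin film continuously at thousands per second and breaks them, and hydroxystearic acid's crystalline fibres generally need melting and cooling to rebuild properly.

The other candidate is the mimic, which could absorb part of the base or release something that weakens the gel. Rub the same amount on glass and on the mimic for 30 seconds. If both stay runny, it's shear damage, especially if the collected material resets after heating to about 85 °C and cooling. If only the mimic sample fails, try another substrate.

Repeat your step test on a fresh loading at about 700% with the same timings, and report both recoveries, since healing may only fail at several hundred percent or more. For a realistic test, measure G′ at about 0.05% strain, apply steady shear at 1,000 per second for 30 to 60 seconds, then follow recovery for an hour. Use roughened plates, lower the rate if sample escapes, and repeat at 32 °C for skin.

If it needs to firm up after application, try adding 2 to 4% fumed silica or an organoclay, whose networks rebuild at rest. Replacing some oil with petrolatum is a simpler fallback that keeps the broken gel from running.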